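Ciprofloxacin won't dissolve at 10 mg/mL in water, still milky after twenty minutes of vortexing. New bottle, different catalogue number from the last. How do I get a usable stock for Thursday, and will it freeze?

You have most likely bought the free base, which is barely soluble near neutral pH, whereas the old bottle was probably the hydrochloride. Check the label: the free base has a molecular weight of 331.3, and the hydrochloride monohydrate 385.8. The free base works just as well once acidified.

1. For 10 mL at 10 mg/mL, suspend 100 mg in about 8 mL of water, correcting for the potency on the certificate.
2. Add 1 M HCl dropwise with mixing until clear. Expect to need about 0.3 to 0.4 mL.
3. Make up to 10 mL with water and pass through a 0.22 µm filter. Never filter it cloudy, as that removes the drug.

If the label does say hydrochloride, suspect the diluent and retry in fresh purified water with a drop of acid. Avoid PBS and other neutral buffers for concentrated solutions, because they precipitate it.

Yes, it freezes. Single-use aliquots protected from light keep for a few months at -20 °C, or about six at -80 °C. After thawing, warm briefly to 37 °C and vortex until any crystals dissolve. For Thursday, the fridge is also fine, with the same check for crystals.

The acid is negligible at usual working dilutions. If there is time, check the new stock against E. coli ATCC 25922, whose MIC should be 0.004 to 0.016 µg/mL.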